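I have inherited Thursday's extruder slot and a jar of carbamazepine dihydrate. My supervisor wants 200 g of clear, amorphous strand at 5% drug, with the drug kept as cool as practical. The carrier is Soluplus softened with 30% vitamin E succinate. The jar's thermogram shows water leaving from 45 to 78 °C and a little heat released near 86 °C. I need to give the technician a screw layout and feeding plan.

That heat release probably marks disordered, dehydrated drug crystallizing again. If I premix everything, this could happen before the carrier is fluid enough to take it up. I need the melt ready when the water leaves.

I will therefore melt the carrier upstream at 140 °C, bring it down to about 60 °C, and dose the intact dihydrate separately there. A 90° kneading block must follow immediately, because even low loadings recrystallize without mixing. The remaining zones stay at 60 °C. Support for this approach is narrow, so I will check for crystals between crossed polarizers.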